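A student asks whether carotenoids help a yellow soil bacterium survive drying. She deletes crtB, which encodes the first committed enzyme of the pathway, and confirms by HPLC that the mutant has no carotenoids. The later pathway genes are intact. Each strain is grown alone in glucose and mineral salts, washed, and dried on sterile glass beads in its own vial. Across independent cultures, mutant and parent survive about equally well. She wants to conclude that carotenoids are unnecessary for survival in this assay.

**1. When can a mutant lacking the first enzyme still make the final product?**

It can do so when a neighbor, host or substrate supplies an intermediate that enters the cell and reaches active downstream enzymes. The product may then be absent in a culture flask yet present where the phenotype is tested. That possibility calls for a downstream deletion in the same background and a feeding test with the intermediate.

**2. Could that happen on these beads?**

No, because nothing supplies an intermediate. Each strain grows alone on glucose and salts and then dries on sterile glass. There is no organism or complex ingredient to provide phytoene, and the parent is in a separate vial. The later enzymes remain, but they have nothing to convert.

**3. What should she do and report?**

She should compare survival as planned, checking that the confidence interval excludes a loss large enough to matter. She can then report that carotenoids are dispensable for surviving drying under these conditions. She needs no further mutant.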